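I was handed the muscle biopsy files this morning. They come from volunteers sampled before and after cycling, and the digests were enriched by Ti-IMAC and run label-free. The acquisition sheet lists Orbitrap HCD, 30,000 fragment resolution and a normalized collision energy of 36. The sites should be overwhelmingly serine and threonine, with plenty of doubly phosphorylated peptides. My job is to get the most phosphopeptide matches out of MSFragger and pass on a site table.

What will these spectra actually contain? At an energy of 36, the precursor mass includes the phosphates, but most fragments will have lost them. My habitual variable modification search would go looking for ions that are barely there. Labile mass offsets fit better, since they allow a heavy precursor with stripped fragments.

My instinct is to use both and cover every possibility. That would be fine down around 25, where the two options roughly tie. Up here, I should get something like a seventh more matches by dropping variable phosphate altogether. The intact forms bring little evidence, and all their site permutations probably raise the score needed to pass, although that part is unproven. Even the doubly phosphorylated peptides give me no reason to keep it, because once both groups have gone I only need their total mass.

So I will clear variable phosphate first. Then I will select labile mode and type in 0, 79.96633, 159.93266 and 239.89899, allowed on S, T and Y. Delta mass localization goes on, with the fragment remainder at −18.01056, which is the added phosphate minus the departing phosphoric acid. I would omit that for a phosphotyrosine pulldown, but it suits these samples. Diagnostic ions and peptide remainders stay empty. Neutral loss removal stays on, since plain dehydration gives the same shift.

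For output, I will report the mass shifts as variable modifications, rescore with Percolator and cut at 1% FDR. A summed offset cannot tell me where two phosphates sat, so the site table has to come from PTMProphet in lability mode. I will leave out its phosphoric acid neutral loss to stop water losses from steering the assignments.

Before handing anything over, I want to look through some new matches for believable backbone and remainder peaks, and tally distinct peptides and well-localized sites. Many extra spectra will be repeats, and more identifications do not establish better localization.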